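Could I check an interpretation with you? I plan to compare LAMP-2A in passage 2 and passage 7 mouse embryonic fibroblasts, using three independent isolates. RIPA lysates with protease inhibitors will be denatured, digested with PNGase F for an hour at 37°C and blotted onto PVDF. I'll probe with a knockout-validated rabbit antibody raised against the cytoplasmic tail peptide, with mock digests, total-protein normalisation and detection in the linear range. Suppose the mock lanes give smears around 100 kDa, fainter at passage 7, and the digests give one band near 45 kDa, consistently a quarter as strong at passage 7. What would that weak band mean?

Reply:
A faint smear alone would be ambiguous, because LAMP-2A carries so much carbohydrate that altered glycosylation in older cultures could spread it over more of the lane or change its transfer. Your digest deals with that. A single band near 45 kDa is about right for the protein stripped of its N-glycans, and incomplete digestion would leave the missing signal higher up, where your antibody would still see it. The cytoplasmic tail carries none of those sugars and also distinguishes 2A from the other splice forms.

Could the protein have been lost in the tube? Late-passage fibroblasts can be rich in lysosomal proteases, and clipping the short tail would erase your epitope. The mock shares the hour at 37°C, so it cannot exclude that by itself. However, you lyse with inhibitors and denature before warming, which leaves little opportunity for proteases to remove three quarters of the signal in every isolate. Aggregation after sugar removal is also a poor explanation, since the passage 7 sample is already fainter with its glycans attached.

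Loss into the discarded pellet seems similarly unlikely. Some LAMP-2A occupies cholesterol-rich membrane domains, but RIPA generally extracts this single-pass protein well, and it would take a drastic, passage-specific change in solubility to produce a fourfold gap.

The denominator does affect your wording. By passage 7, these cells are often enlarged and approaching senescence, so equal protein loads may represent fewer cells. Your normalisation remains valid, but the decline per cell could be smaller than the decline per microgram.

I would read the weak band, with good confidence, as a real fall in intact LAMP-2A to about a quarter of its passage 2 level relative to total protein. It would not tell you whether synthesis fell or turnover rose, or how much chaperone-mediated autophagy changed. For the abundance comparison you describe, three independent isolates measured in the linear range are adequate, and I would run it as planned.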